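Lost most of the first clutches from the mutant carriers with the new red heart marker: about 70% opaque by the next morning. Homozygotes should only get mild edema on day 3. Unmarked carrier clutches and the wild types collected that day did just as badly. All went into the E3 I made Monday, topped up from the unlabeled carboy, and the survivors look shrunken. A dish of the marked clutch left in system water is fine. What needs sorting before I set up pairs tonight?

Replace Monday's E3 before you collect again. Wild types died too, and the marked clutch is fine in system water, so the medium is at fault. Shrunken survivors suggest it is too salty, most likely because the carboy held concentrated stock or brine. A dilution error is next, then a contaminant.

Check the conductivity of the E3 and the carboy against a fresh batch. Correct 1x should be roughly 700 µS/cm, and a much higher reading settles it. If it reads normally, check pH and chlorine, but discard the batch either way and tag the carboy so nobody uses it.

Make new E3 in a clean bottle with water straight from the purifier, using 5 mM NaCl, 0.17 mM KCl, 0.33 mM calcium chloride and 0.33 mM magnesium sulfate, at about pH 7.2. Refill any squirt bottles too. If you can't verify it tonight, use system water. Move the survivors into system water now, and leave them out of phenotyping, since osmotic stress confounds edema scoring. Your healthy dish can still be scored on day 3.

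Then set up pairs as planned. Tomorrow, split a wild-type clutch between new E3 and system water at about 50 embryos per dish, and keep the valuable clutches in system water until the new batch has passed overnight.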